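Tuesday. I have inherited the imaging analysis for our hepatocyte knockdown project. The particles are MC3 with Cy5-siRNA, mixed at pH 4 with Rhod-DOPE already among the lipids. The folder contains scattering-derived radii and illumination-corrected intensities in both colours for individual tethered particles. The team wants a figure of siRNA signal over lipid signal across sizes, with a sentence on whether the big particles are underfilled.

What does my denominator measure? Anionic Rhod-DOPE probably follows RNA into the core while MC3 is positively charged, so I should expect it to track volume. A flat ratio would then mean equal filling, whereas assuming a surface dye would make me call the big ones underfilled. That expectation comes from mRNA particles, so siRNA needs checking. I'll set empties aside and fit log rhodamine against log radius, reading 3 as volume and 2 as area. I'll also request a labelled PEG-lipid batch as a true surface reference.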